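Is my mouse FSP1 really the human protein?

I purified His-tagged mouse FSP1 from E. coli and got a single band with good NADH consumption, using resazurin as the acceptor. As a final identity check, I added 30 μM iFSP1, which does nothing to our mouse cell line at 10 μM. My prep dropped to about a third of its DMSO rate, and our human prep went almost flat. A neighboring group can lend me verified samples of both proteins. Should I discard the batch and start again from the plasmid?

Keep the batch, and retest it near 2 μM iFSP1 beside both verified proteins. Your result is about what mouse FSP1 should give. The compound is human-specific in cells, but with purified enzyme and resazurin its IC50 is approximately 13 μM for mouse and 0.33 μM for human. That predicts around 30% and 1% remaining at your dose. Why it inhibits the mouse protein is unresolved, and these values come from a single lab, so calibrate as follows.

1. Run a dilution series on each borrowed protein, spanning about 0.01–100 μM if it stays dissolved. Use your exact identity assay, with constant substrate concentrations, since changing them can move the IC50.

2. Subtract the no-enzyme rate and express each result relative to DMSO. Fit remaining fraction = 1/[1 + ([I]/IC50)^h], letting the slope h vary.

3. Test your batch at the geometric mean, √(IC50 human × IC50 mouse). If your curves resemble the values above, this is about 2 μM, where mouse keeps around 86% and human around 14%. This change of dose does most to settle your question.

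4. If your protocol requires 30 μM, stop requiring mouse resistance. Try 15–50% remaining for mouse and no more than 10% for human as provisional, unvalidated limits. They say little about species, so run the lower dose alongside.

5. Repeat on separate days with both references on the plate, and set final limits from ranges that do not overlap. If your batch lands between them, titrate it fully or measure its intact mass.

Should you add CP1 as a control for both species, calibrate it on each protein as well. It can inhibit them at very different concentrations despite binding them similarly, so affinities cannot set your limits. Also, your observation does not make iFSP1 a usable inhibitor in your mouse cells or in mice.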